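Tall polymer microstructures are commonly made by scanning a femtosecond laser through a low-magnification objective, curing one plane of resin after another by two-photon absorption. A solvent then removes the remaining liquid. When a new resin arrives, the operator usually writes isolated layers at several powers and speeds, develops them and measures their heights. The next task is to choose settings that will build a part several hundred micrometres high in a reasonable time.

Set the distance between planes using developed multilayer blocks. Isolated layers can overstate it roughly fivefold, although the factor needs checking for each resin and lens. Their margins are probably weakly cured, so even overlapping layers may shrink, warp or wash away.

Print blocks of realistic height, reducing the spacing to below a tenth of the single-layer estimate. Develop them, inspect them from the side, and keep the largest spacing that consistently preserves shape and intended height. Stronger or slower exposure is unlikely to repair an excessive step. Shorten the job by scanning faster afterwards.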